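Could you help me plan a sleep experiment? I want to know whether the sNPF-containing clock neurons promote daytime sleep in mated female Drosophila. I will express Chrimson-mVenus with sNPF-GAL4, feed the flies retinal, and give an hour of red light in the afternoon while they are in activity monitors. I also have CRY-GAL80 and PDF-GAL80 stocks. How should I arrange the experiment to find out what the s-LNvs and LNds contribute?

Most people would stimulate, add CRY-GAL80, and credit any lost effect to clock cells. That assumes the driver follows the peptide map. In females, at least one sNPF-GAL4 line labels essentially no s-LNvs or LNds, even using a strong reporter with antibody staining. Labeling is rare with Chrimson-mVenus too. Start with anatomy.

1. Cross your driver to 40xUAS-mCD8::GFP and entrain mated female offspring to a 12:12 light-dark cycle.
2. Fix about five brains at zeitgeber time 20, eight hours into the night. Stain for GFP, PDF and Timeless.
3. Make sure the mushroom bodies are bright, which tells you that the cross and GFP staining succeeded.
4. Find the s-LNvs by PDF and their small size, and the LNds by Timeless and position. Only then score GFP in each cell.
5. If you find about four s-LNvs and two LNds per hemisphere, repeat with Chrimson-mVenus. If labeling is occasional, plan around your own frequency. If it is nearly absent, test another driver the same way. Dark cells might hold some working Chrimson, but you cannot assume either that they do or that they don't.
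6. Test PDF-GAL80 against PDF-GAL4 with a GFP reporter. Imaging it against a driver that barely labels s-LNvs tells you almost nothing. Loss of the PDF-GAL4 signal shows that the repressor works in those cells, while its action on sNPF-GAL4 remains inferred.
7. Run the sleep assay with driver-only, effector-only and no-retinal controls under identical light.

Any sleep change initially belongs to the whole sNPF-GAL4 population. CRY-GAL80 could act in some of its many non-clock neurons, so abolishing the effect with it does not identify the cells responsible. For that you need separate evidence, such as reproducing the effect with a narrower driver verified in these neurons.

Set up the staining cross this week, and reserve the monitors once you have a driver that reaches your cells.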